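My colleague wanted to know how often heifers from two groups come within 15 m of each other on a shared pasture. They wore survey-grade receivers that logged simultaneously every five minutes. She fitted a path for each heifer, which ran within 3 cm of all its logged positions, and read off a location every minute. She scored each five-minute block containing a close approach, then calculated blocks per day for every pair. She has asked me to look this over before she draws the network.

The analysis is sound. Separately fitted paths can erase contacts between companions when they shift positions by an appreciable fraction of the contact distance, as can happen with ordinary collars whose errors run to several metres. Here each position moves by 3 cm at most, so an observed separation changes by no more than 6 cm against a 15 m threshold. That is negligible. Scoring five-minute blocks also avoids inflating the rates with extra time steps. She should go ahead and draw the network from these rates.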